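"One clean trace, so one parasite" is the mistake I'd have made in a reptile blood survey. Primers designed for Hepatozoon favour its relative Schellackia when both are present, so Hepatozoon goes unseen in mixed infections. I note the wider point: detecting a target in some samples doesn't guarantee detecting it in all.

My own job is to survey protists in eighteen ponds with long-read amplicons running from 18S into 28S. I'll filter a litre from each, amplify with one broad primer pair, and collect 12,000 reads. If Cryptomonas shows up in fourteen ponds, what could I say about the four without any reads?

Again, many templates go through one reaction and I interpret whatever fails to emerge. Poorly recovered templates read low and swell everyone else's share. Cryptomonas could be my Hepatozoon, with the fourteen ponds reassuring me as singly infected lizards would. I could end up explaining an ecological gap that doesn't exist. I can't assume that competition would be the mechanism, however.

Bacterial 16S-ITS-23S long reads can omit a genus holding a tenth of the community while finding it elsewhere, for reasons unknown. So neither read count nor other positives can cap its abundance. Labs report mixed results, and I only suspect the same of protists. I'll retest the four extracts with a targeted qPCR using different primers, plus known positives and extraction blanks. A clear signal would overturn the zero. Until then I'll give no percentage, and report fourteen of eighteen as a minimum prevalence.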